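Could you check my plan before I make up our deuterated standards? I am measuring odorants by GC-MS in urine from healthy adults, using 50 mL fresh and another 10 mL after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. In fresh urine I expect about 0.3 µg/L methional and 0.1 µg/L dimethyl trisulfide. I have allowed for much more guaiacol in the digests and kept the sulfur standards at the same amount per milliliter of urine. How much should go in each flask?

Make a separate standard mixture for the digests, allowing for about 11 times as much methional and 16 times as much dimethyl trisulfide. Neither has an obvious conjugation site, yet both rise with this treatment. Your present plan would put typical digests well beyond a 5:1 analyte-to-standard calibration limit.

The spike in ng is the fresh concentration in µg/L × urine volume in mL × expected rise. Your fresh flasks therefore need 15 ng of labeled methional and 5 ng of labeled trisulfide. The digests need about 33 ng and 16 ng, despite holding less urine. Check that your guaiacol allowance covers a roughly 600-fold rise.

Add the standards after incubation, since the factors assume that timing, and calibrate from 1:5 to 5:1. These factors rest on limited evidence, so try several individual urines first and adjust toward 1:1. People differ enough that some reruns are likely.

Check surprising increases with an enzyme blank and an enzyme-free incubation. Report the extra sulfur compounds as released or formed by treatment, because their precursors are unknown.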